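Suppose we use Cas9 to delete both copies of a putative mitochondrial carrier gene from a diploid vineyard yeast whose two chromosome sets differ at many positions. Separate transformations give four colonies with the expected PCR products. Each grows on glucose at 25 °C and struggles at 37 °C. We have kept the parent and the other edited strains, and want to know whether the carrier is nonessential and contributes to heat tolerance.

A colony reaches us only after both editing and survival. Let a fraction p of edited cells undergo a particular loss of heterozygosity (LOH). Let nulls survive with probability a if they have it and b otherwise. Its expected share among recovered nulls is

pa / [pa + (1 − p)b].

When b is zero, this equals one, however rare the event. Thus matching colonies can arise even if deletion kills the unaltered parent, and their newly homozygous variants could explain the heat sensitivity. PCR sees the same deletion either way.

We therefore need to measure heterozygosity genome-wide. Reads sample both homologs, so alternate reads / total reads is about 0.5 at parental heterozygous sites and approaches 0 or 1 after LOH. Sequence the parent and all nulls, and plot that ratio by position. Depth scales with copies, so 2 × window depth / median nuclear depth, over roughly 500 bases, shows whether two remain.

Sequenced control edits approximate p. An excess among nulls suggests selection without proving it. An otherwise unchanged null shows that b exceeds zero. If all carry large LOH, both questions remain unanswered.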